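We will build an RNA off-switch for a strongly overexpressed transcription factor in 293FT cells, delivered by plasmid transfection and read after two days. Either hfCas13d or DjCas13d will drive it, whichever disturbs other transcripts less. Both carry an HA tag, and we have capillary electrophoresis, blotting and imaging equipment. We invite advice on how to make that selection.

The selection will rest on an absence of signal, so ask what each candidate assay needs in order to give one. Every requirement beyond the activity itself lets real activity escape. Gels for bacterial wall-cutting enzymes miss weak cutters, probably because a nicked wall holds together and a band appears only when material is lost.

Electrophoresis would tempt the authors, but it adds the requirement that rRNA be fragmented, which may be a peculiarity of CasRx derivatives. The cleaner hfCas13d sometimes does this, while DjCas13d dysregulates hundreds of genes without doing so. The switch could end up built on the more disruptive enzyme.

The proposal should neither rank nor disqualify by rRNA, and loss of Cas13 protein on blots is also unreliable. I recommend linking untargeted mCherry to each enzyme through a 2A peptide, in identical backbones. Use matching spacers with each ortholog's own direct repeat, in quadruplicate. At 48 hours, express background-subtracted fluorescence as a fraction of that enzyme's non-targeting control, and at comparable knockdown adopt the enzyme nearest one.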